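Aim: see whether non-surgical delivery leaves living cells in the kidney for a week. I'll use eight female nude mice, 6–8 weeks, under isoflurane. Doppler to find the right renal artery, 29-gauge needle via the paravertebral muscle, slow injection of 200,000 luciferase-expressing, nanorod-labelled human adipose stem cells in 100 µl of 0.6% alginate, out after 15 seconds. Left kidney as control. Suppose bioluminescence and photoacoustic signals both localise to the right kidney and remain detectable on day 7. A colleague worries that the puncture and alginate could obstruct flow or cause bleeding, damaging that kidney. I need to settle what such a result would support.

Firefly luciferase produces light only when it has ATP, oxygen and luciferin, and its activity disappears quickly after a cell dies. Nanorods give a photoacoustic signal regardless of viability, but locate the label at depth against the ultrasound anatomy. The two are complementary: bioluminescence establishes that cells are alive, and photoacoustics places the delivered material in the kidney.

The colleague's concern is physically reasonable. A 29-gauge needle is roughly 0.34 mm wide, comparable to a mouse renal artery, and cells in alginate could lodge in small vessels. Some bleeding or patchy ischaemia is possible. To overturn the conclusion, though, that injury would have to create a false signal of living cells. Blood absorbs light and can add photoacoustic background, but neither a haematoma nor damaged mouse tissue makes luciferase. Obstructed flow would reduce oxygen and luciferin delivery, dimming the bioluminescence. Injury would therefore tend to hide surviving cells, and could not account for a luciferase signal on day 7.

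The result would support the stated aim: this non-surgical delivery leaves living cells in the targeted kidney for at least a week, with the left kidney showing that retention is one-sided. Report how many of the eight mice are positive and their day 7 bioluminescence relative to the first scan, since detectable survival may involve only a fraction of the dose. Whether the procedure leaves the kidney unharmed is a separate claim, and this conclusion does not depend on it.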